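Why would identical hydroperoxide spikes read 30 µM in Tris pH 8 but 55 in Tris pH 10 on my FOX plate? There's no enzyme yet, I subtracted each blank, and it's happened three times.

Most likely the two buffers give different FOX calibration slopes. Tris at pH 10 can give much more signal per micromole of hydroperoxide than at pH 8, which subtracting a blank cannot correct. Make a standard curve in each buffer, at the same Tris batch, concentration and sample volume as the unknowns, ideally using the hydroperoxide you intend to measure. If the spikes agree on their own curves, you have your cause. Until then, trust neither 30 nor 55.

Acidity may be part of it. Tris is roughly half free base at pH 8 and almost entirely free base at pH 10, so the latter neutralizes about twice as much acid. This matters with the 25 mM sulfuric acid reagent, which works best near pH 1.7 to 1.8. But the slopes can differ even with a large excess of perchloric acid and nearly identical final pH. The reason is unsettled, though chloride from adjusting the Tris may bind iron.

These steps may narrow the gap, but keep the separate curves:

- Reduce the buffer load, for example by using 20 to 25 mM Tris or keeping the sample to 5% of the well volume.
- If you need strong buffer with the sulfuric acid reagent, mix them at your usual ratio, scaled up to a few milliliters, and measure the pH. Then add a predetermined amount of acid to each so that all wells finish at the same pH.

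If the gap survives separate calibration, there are two other candidates:

- A fatty acid hydroperoxide may disperse better at pH 10, with more lost to plastic at pH 8. Spiking directly into the buffer and reagent mixture would remove that gap, and preparing samples in glass should help.
- Color may be developing at different rates. Read at 15, 30 and 60 minutes, and use a time when both have leveled off.

For a conjugated lipid hydroperoxide, absorbance at 234 nm gives you an independent check, with 30 µM reading about 0.75 in a 1 cm cuvette.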